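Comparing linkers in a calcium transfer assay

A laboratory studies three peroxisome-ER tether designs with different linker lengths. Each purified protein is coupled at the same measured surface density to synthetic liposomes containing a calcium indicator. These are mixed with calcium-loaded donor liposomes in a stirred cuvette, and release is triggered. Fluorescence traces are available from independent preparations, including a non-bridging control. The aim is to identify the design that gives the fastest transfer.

A transfer signal reflects the tether actually present on the membrane, together with any other bridges and the local surroundings. In living cells, a linker can change how much tether reaches peroxisomes and where those organelles lie, while native ACBD5 contacts can mask differences between designs. Cellular comparisons therefore call for localization measurements and testing with ACBD5 both present and depleted.

Here the membranes are assembled from defined components. Surface density is already equal, there is no nucleus to gather around, and no native tether is present. Direct comparison is appropriate.

Convert fluorescence to calcium concentration with the indicator calibration, and fit the early, linear part of each trace. Subtract the slope of the non-bridging control from the same preparation. Average repeated cuvettes, then compare the three designs by analysis of variance with preparation as a block. Report the rate differences with confidence intervals adjusted for the pairwise comparisons.

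Choose the fastest design if the data distinguish it from the others. The ranking applies to these proteins under the liposome assay conditions.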